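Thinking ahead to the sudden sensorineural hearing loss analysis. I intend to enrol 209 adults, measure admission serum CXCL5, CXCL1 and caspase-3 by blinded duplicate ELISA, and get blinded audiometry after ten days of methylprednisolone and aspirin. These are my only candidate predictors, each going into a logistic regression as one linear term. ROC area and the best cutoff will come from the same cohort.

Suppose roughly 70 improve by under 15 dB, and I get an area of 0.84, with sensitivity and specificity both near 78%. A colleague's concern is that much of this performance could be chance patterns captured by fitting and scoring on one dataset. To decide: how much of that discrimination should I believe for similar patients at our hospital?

Seventy poor recoveries for three prespecified linear terms gives about 23 events per predictor, with no variable selection. Substantial overfitting needs few events or many modelling choices, and this model has little freedom to chase noise. Optimism in the area should be only roughly 0.01 to 0.02, well below the sampling uncertainty of roughly ±0.06. Picking the best cutoff flatters sensitivity and specificity slightly more, by perhaps two or three points each.

I should therefore believe nearly all of the discrimination. For similar patients here, I expect an area around 0.82 to 0.83, with sensitivity and specificity in the mid-70s.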